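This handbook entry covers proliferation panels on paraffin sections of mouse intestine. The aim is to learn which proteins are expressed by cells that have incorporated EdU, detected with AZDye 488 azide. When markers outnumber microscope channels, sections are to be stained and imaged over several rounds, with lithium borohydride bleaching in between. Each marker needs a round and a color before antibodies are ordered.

Clicked AZDye 488 stays bright in these sections through two borohydride treatments, so later green markers can look positive in EdU-labeled nuclei.

1. Reserve green from the click onward, because bleaching will not empty it.
2. If an antibody requires green, image it before clicking, while EdU is still dark.
3. Bleach that antibody with 1 mg/mL lithium borohydride for 15 minutes and confirm its disappearance, since any remainder would add to the EdU image.
4. Click EdU, which still reacts after borohydride, and assign all remaining markers to other colors.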